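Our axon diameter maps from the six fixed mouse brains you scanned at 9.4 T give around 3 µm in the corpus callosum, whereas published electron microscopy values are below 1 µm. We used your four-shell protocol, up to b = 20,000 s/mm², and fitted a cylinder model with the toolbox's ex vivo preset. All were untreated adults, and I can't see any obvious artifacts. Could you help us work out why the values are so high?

Most likely you're seeing the method's limits. MRI weights the largest axons heavily, and most mouse axons fall below the resolution limit, roughly 2 µm even with strong gradients. Simulate 0.5 to 4 µm cylinders with our timings and noise level, then refit. If the small ones return near 3 µm, the protocol can't resolve them.

Next, unmodeled dispersion or extra-axonal signal can inflate diameters. Refit direction-averaged data, then try only the highest shells, and see whether values fall. Also check the preset's diffusivity against your samples, since fixation and temperature change it, and that it includes immobile water.

For comparison with microscopy, calculate the fourth root of ⟨d⁶⟩/⟨d²⟩ from the histograms, allowing for shrinkage. If the gap persists, report a diameter index, or intra-axonal signal fraction if the simulations show no sensitivity.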